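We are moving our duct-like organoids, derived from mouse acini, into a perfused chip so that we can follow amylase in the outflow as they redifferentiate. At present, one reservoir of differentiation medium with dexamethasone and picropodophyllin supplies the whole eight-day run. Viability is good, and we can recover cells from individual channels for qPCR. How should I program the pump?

Use two reservoirs, because these drugs initiate acinar recovery but suppress its later stage. Perfuse medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin until day 4. Then flush the tubing and chambers thoroughly and run the same medium without either compound through day 8. Gels and chip polymers can retain drugs, so check the washout.

This timing comes from static culture, so keep one continuously dosed channel for comparison. Judge the channels by Amylase and Cpa1 mRNA. Uninterrupted dosing also reduces Krt19 and Mki67, which can disguise weak maturation.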